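A preparation step can remove the very material that would reveal a problem. Bacteria killed with a wall-breaking enzyme, for example, leave debris that activates immune cells. Filter-sterilising it can erase the response, possibly because the active material is clumped and stays on the membrane. The treatment then seems mild. Any test of what gets through can give such false reassurance.

**Worked case.**

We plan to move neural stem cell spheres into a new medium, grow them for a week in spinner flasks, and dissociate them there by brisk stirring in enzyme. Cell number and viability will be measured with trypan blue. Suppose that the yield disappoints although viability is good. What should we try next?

This plan also inspects only what comes through processing. Stirring corresponds to the filter, except that it may destroy cells outright, leaving none to retrieve. Low yield could then be blamed on poor nutrition.

In pluripotent aggregates, a new medium can mean losing 30–70% at a stirred harvest while viability exceeds 80%. For neural spheres this is only a suspicion, so test it. Take 3 mL of evenly suspended culture before harvest, digest it unstirred for an equal time, and compare cells recovered per millilitre of culture. A much higher tube yield points to shear rather than overdigestion. In that event, try slower stirring or dissociation outside the flask, judging each by recovery.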